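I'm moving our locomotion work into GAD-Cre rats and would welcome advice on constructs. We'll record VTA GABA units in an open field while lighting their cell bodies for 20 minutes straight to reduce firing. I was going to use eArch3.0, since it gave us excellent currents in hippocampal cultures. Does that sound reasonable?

Make eNpHR3.0 your first candidate, starting near 10 mW at 561 nm. In awake mice it can restrain these neurons for half an hour, while eArch3.0 may start failing in under a minute. Culture currents cannot settle which will endure.

Even the mouse evidence is modest and inconsistent between groups, and rats need their own validation. Illuminate pilot animals for all twenty minutes. Plot firing as a percentage of movement-matched dark firing, resolving the opening minute in seconds and the remainder in minutes. Proceed if the reduction stays comparably deep throughout.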